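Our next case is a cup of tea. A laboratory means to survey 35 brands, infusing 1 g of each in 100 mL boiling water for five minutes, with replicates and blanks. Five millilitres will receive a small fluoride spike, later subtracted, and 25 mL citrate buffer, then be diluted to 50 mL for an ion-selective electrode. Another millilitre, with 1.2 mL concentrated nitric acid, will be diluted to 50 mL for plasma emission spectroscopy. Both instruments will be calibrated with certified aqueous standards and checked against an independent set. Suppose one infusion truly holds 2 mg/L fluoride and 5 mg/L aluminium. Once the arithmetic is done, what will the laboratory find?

Let's follow each aliquot. The electrode sample is diluted tenfold, giving 0.2 mg/L fluoride before the spike and 0.5 mg/L aluminium, or about 11 and 19 micromolar. Aluminium binds fluoride strongly and the electrode senses only the free ion, so we could get a low reading that clean standards would never reveal. However, half the flask is citrate buffer. At usual strengths, that gives us roughly a thousandfold or greater excess of citrate, which captures the aluminium and frees the fluoride while fixing pH and ionic strength. We would need much more aluminium to hide a substantial share. The spike also helps keep us in the electrode's linear range.

The plasma sample is diluted fiftyfold, giving 0.1 mg/L aluminium, which is comfortably measurable. Could dissolved tea disturb the plasma? If roughly a third of the leaf dissolves, we have only about 60 to 70 mg/L solids after dilution, far below the grams per litre at which such effects usually matter. The plasma destroys aluminium complexes, so binding hides nothing there.

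After subtracting the spike and blanks and multiplying by ten and fifty respectively, we should find about 2 mg/L fluoride and 5 mg/L aluminium, within ordinary analytical error.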